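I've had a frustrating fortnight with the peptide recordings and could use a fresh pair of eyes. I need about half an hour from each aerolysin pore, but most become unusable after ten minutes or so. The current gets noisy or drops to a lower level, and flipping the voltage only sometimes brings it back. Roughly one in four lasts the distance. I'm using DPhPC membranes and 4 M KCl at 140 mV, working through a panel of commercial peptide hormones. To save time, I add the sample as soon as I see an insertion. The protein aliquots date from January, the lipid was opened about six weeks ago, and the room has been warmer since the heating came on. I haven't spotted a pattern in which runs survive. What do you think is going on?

My best bet is that peptide is sticking in the pore or adsorbing to the membrane. A lower current that sometimes recovers on reversal is typical of clogging, and 4 M KCl encourages hydrophobic peptides to aggregate. But because the sample goes in straight away, you can't yet tell that from a pore that would have failed anyway.

I'd spend a day running three or four pores in buffer alone for half an hour at 140 mV. If they last, look to the peptides. Sort your existing runs by hormone and concentration, and check the vials for carrier protein such as BSA. Then spin the stocks, use five to ten times less, and try 100 to 120 mV, reversing as soon as a block persists. Clean the chamber thoroughly between runs, since carryover from one sticky hormone could hide any pattern.

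If the blanks fail too, suspect the membrane next, particularly if you see rising leak, spikes or drifting capacitance. Make up lipid from an unopened ampoule with fresh solvent, and clean and pretreat the aperture. The warmer room could contribute, because 4 M KCl needs little evaporation to start crystallising, so use freshly filtered buffer, cover the chamber and log the temperature. A smooth fall in current with a shifted zero offset points instead to electrodes that need rechloriding.

I'd change the protein last, as aliquots kept frozen that still give the normal open current are probably fine. Activate a fresh batch if bare membranes stay quiet but pores remain noisy in clean buffer. Aerolysin can also gate at higher voltages, so see whether lowering the voltage cures it first.

From now on, record three to five minutes of baseline and only add sample to quiet pores. If a few hormones still clog, pool several ten-minute recordings at the same voltage, provided your analysis allows it and the open currents agree.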